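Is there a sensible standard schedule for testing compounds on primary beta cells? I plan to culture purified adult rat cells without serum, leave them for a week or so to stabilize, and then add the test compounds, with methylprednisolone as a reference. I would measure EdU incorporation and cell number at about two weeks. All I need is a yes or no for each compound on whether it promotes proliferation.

A quick reading of that experiment could put an active compound in your "no" column. Methylprednisolone itself would land there. It increases DNA synthesis when added at seeding or on day 3, but it does nothing for proliferation when first added on day 6, even if you leave it on for nine days. The cells remain viable, so their appearance gives you no warning.

This is established for that steroid in rat cells on 804G matrix in serum-free Ham's F10 with IBMX, and the reason is unknown. Don't count on other compounds or media being exempt. I would run it as follows.

1. Add the candidates at seeding or after overnight attachment. Start vehicle wells and 0.1–1 µM methylprednisolone wells at the same time.
2. Count live cells on day 1.
3. Replace medium and compounds every 72 hours, for up to 15 days. Continuous steroid keeps DNA synthesis raised for that whole period, so you can keep your two-week endpoint.
4. Label with 10 µM EdU for 72 hours, on days 3–6 or later. The response needs about three days to emerge.
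5. Count again at the end. The reference wells should expand about 1.5-fold by days 12–15.

If something forces you to begin after day 3, test that schedule first. Split one preparation and start 1 µM methylprednisolone either on day 1 or on your intended day. Treat each arm for six days, with EdU in the last 72 hours and vehicle wells of matching age. Similar responses clear the schedule for this steroid only. A weaker or absent late response means you should dose early, though it won't tell you why. If both arms fail, troubleshoot the cells, dose and EdU detection.

Record "no expansion at this dose" when a compound present from day 1 fails while the reference wells expand. Rerun any late-start negative with early dosing.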